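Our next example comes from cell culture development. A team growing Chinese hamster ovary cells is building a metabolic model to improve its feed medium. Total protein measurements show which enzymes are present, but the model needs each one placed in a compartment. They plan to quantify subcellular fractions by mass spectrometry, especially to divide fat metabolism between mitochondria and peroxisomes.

A light iodixanol gradient, say 8–18%, may crowd those organelles together. Sedimentation rate can tell them apart, probably because mitochondria are often bigger. So homogenise gently, take nine pellets at forces climbing to 120,000 × g, keep the supernatant, and compare whole profiles. Expect blurrier boundaries between lysosomes and mitochondria, and between endoplasmic reticulum and either peroxisomes or plasma membrane. Laboratories disagree, mind you, and in mouse liver, denser iodixanol after pelleting yields a distinct, heavier peroxisome band. With hamster cells, you should test marker distributions first.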